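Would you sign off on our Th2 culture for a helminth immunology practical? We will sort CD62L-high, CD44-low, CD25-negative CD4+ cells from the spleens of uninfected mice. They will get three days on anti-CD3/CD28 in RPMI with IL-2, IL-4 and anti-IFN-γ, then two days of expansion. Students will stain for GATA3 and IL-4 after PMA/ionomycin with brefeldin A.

With any priming recipe, I ask whether the cells have passed that stage already, since repeating it may obstruct what comes next. Th2 cells primed by Heligmosomoides polygyrus, for example, become ST2+ in IL-2 and IL-33 alone, and anti-CD3/CD28 somehow lowers their frequency and number.

That problem requires previously primed cells, and your sort selects naive ones. They need receptor stimulation and costimulation to become the conventional Th2 cells you want, and would barely respond to IL-2 and IL-33.

The plan is ready. Keep anti-CD3/CD28 to activate the cells, IL-4 to direct them and anti-IFN-γ to limit Th1 development, and have the students stain on day five.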